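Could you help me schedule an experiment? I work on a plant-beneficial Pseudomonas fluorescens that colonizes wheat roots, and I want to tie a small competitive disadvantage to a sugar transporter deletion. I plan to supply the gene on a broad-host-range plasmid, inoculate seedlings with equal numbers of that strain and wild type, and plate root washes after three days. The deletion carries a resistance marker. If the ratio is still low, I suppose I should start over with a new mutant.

Add later harvests before you let that ratio condemn the mutant. In bean leaves, subtle Pseudomonas syringae effector mutants show their defect by day 4, yet a complementing plasmid takes until about day 14 to recover much or all of it. Whether root colonizers behave alike is unsettled, but a few extra seedlings cost much less than a new mutant, so allow for a delay.

1. Clone the transporter gene with its own promoter and ribosome-binding site. Stay away from strong overexpression, which can impose a growth penalty of its own.

2. Put the empty vector into the same mutant. This strain shows what happens over time without the gene.

3. Mix each strain separately 1:1 with wild type, and plate both mixtures to measure the true starting ratios.

4. Inoculate enough seedlings for at least three replicates per mixture per harvest. Keep day 3 for detecting the defect, and add days 7 and 14. Total counts will show when the root population levels off. The last harvest belongs well into that plateau, so keep spare plants in case growth is slow.

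5. Plate diluted root washes with and without selection for the deletion marker. Subtract resistant counts from total counts to obtain the wild-type counts.

6. Calculate each competitive index as the mutant-to-wild-type ratio on the root divided by that in the inoculum. Compare log indices between the two mixtures within each harvest, and repeat the experiment.

7. Interpret the last harvest against the control. Two indices near 1 tell you nothing about rescue, since the defect has faded by itself. Two low indices are the cue to measure the construct's cost and try a single-copy version.

For now, hold off on the new mutant, sow for two weeks of sampling, and credit the transporter if its plasmid gives a significantly higher plateau index than the empty vector.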